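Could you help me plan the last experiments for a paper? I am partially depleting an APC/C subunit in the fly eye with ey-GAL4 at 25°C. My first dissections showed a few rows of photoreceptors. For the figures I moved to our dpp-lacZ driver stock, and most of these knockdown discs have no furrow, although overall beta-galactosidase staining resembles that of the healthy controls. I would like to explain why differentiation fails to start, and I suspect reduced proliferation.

Compare the knockdown with and without dpp-lacZ before pursuing any mechanism. Your phenotype changed when the reporter came in. Weakened tissue can be pushed past a threshold by something controls tolerate, so a progression defect may now look like failed initiation. Normal overall lacZ staining does not exclude this.

1. Raise four genotypes at 25°C, as siblings where possible: driver only, driver with dpp-lacZ, driver with RNAi, and driver with both. Check whether the insertion disrupts a gene or adds regulatory DNA.

2. Score them all by Elav and furrow morphology. Record furrow frequency, eye field area, and Elav-positive area divided by eye field area.

3. Compare each knockdown with its matching control. If the effects differ, treat the reporter chromosome as a modifier. Extra dpp regulatory DNA might dilute Dpp autoactivation, but that is untested, and the insertion site or background could be responsible.

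4. Diagnose the defect in reporter-free discs. Posterior medial photoreceptors establish initiation, while lagging edges suggest poor reinitiation along the lateral margins. A milder knockdown at 18°C may reveal this pattern.

5. Stain reporter-free discs for phospho-Mad. If Dpp activity is unchanged, examine the opposing Wingless pathway, putting any new reporter through the same comparison.

6. Now test your proliferation idea. Ask whether disc size and mitotic counts track severity, and express P35 to see whether blocking apoptosis helps. If Wingless is implicated, try co-depleting its modulator Nek2. Restored differentiation with uncorrected mitotic counts would argue against a simple division defect. That separation may hold only for partial depletion, since stronger knockdown can shrink the eye.

7. Confirm the reporter-free phenotype with an independent RNAi and a rescue transgene.

Use dpp-lacZ to illustrate the knockdown only if it leaves severity unchanged under conditions where the defect could still worsen.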